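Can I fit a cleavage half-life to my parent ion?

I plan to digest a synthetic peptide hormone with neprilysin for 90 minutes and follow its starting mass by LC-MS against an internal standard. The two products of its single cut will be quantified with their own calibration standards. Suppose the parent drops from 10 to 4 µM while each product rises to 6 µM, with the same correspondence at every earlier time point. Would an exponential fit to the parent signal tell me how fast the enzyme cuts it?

Yes, provided the points follow an exponential. The time to distrust a falling parent signal is when peptide goes missing without products to match. A chain can pick up oxygen, gain 16 Da per atom and leave the monitored mass window while remaining full length. Human Elabela-32 does this during incubation with rat neprilysin, and there you have to add the oxidized and unmodified forms together to learn how much is uncut.

Your numbers would settle that question. You would have lost 6 µM of parent and gained 6 µM of each product, which is exactly what a single cut gives. Since the products are independently calibrated and the balance holds throughout, there is no missing material for oxidation to explain. Extra channels for oxidized peptide would not change your answer.

Divide each parent area by its internal standard area, express that ratio as a fraction of the starting ratio, and plot its natural logarithm against time. Take k as the negative of the slope, and report ln(2)/k as the cleavage half-life at your enzyme concentration.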